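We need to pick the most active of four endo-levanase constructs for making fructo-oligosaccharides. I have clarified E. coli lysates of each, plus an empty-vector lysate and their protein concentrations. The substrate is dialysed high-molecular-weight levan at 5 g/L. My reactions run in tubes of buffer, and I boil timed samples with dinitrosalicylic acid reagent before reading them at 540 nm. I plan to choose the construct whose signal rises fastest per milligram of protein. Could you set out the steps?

Your plan is sound. Endo-levanase results can mislead when activity is judged by the clearing of unstained levan agar, where partial digestion can increase cloudiness. You are measuring reducing sugar chemically in solution. Cleavage creates new reducing ends, so a faster initial rise does mean more activity.

1. Bring the levan solution to your assay temperature. Use the same buffer, pH and substrate batch for all constructs.
2. Prepare several dilutions of each lysate, with three replicate reactions for each. Include the empty-vector lysate, levan without lysate, and lysate without levan.
3. Start the reactions by adding lysate. Withdraw equal samples immediately and at several early times, such as 2, 5, 10 and 15 minutes.
4. Mix each sample straight into the alkaline dinitrosalicylic acid reagent to stop the reaction. Prepare fructose standards in the reaction buffer and treat them identically.
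5. Boil all tubes for the same time, cool them, and read them at 540 nm. Use the standard curve to convert absorbance to micromoles of fructose equivalents in the whole reaction.
6. Plot that amount against time and fit only the early, straight portion. If the curve bends almost immediately, repeat with more dilute lysate.
7. Subtract the slope of the matching empty-vector control. Divide the corrected slope, in micromoles per minute, by the milligrams of lysate protein in the reaction.
8. Check that halving the lysate roughly halves the corrected slope, and repeat the measurement with independently grown cultures.

Choose the construct with the highest reproducible value. Because you are using lysates, that value reflects both how much enzyme the cells make and how well it works, which suits the choice of a production construct. If the leaders differ by less than the variation between cultures, treat them as tied.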